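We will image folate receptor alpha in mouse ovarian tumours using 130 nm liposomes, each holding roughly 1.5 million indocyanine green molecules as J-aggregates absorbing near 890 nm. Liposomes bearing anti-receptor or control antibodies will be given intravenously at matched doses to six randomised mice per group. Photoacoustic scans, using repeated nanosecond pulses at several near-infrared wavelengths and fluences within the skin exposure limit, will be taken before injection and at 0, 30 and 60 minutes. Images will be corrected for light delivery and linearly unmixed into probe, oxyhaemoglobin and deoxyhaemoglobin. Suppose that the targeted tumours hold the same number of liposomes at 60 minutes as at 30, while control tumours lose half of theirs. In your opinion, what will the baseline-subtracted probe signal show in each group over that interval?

The probe signal should stay roughly level in the targeted tumours and fall to about half its 30-minute value in the controls.

Each liposome carries its own tightly packed dye, so its absorption depends little on how many others are nearby. Once light delivery is corrected, the signal should therefore scale with liposome number. The narrow band near 890 nm is distinct from both haemoglobin spectra, and subtracting the pre-injection scan removes most residual background.

Could the laser itself bleach the dye or disperse the aggregates? To change the result, a few scans would have to destroy a substantial fraction of the absorber. That is unlikely here, because J-aggregates shed their excitation rapidly as heat, making them much more photostable than free indocyanine green, and tissue attenuates a fluence that is already within the skin limit. Both groups also receive the same exposure, so any slight fading would lower both alike. The targeted group should retain about twice as much of its 30-minute signal as the control group.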